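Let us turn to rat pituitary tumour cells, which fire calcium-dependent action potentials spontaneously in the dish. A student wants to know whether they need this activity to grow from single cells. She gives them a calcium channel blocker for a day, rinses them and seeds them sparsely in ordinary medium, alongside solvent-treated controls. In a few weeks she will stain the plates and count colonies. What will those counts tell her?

A colony is built over weeks, and her cells will spend all those weeks free to fire. Worse, excitable cells can adapt to silence by becoming easier to excite. Rinse away the blocker and activity may overshoot. She could get extra colonies and conclude that firing restrains growth, when she has actually stimulated it.

So the essential change is to keep one set of plates blocked until counting day, renewing the drug at each feed and confirming that it still stops the spikes. She should run that beside her solvent and rinsed plates, and repeat all three with a non-excitable line, which should not respond. She should also measure phospho-CREB, an activity marker, before the drug, during it and several times after rinsing.

Fewer colonies under continuous block, with the non-excitable line unaffected, would indicate that firing promotes growth, even if the rinsed plates do best.

The evidence for this reversal comes from lung cancer cells, and the overshoot is inferred. She can look for it in her own cells by calcium imaging.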